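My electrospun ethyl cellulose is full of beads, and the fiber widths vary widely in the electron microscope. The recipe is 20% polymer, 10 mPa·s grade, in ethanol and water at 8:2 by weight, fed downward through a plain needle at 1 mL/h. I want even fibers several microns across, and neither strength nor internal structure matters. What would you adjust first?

I would raise the feed drastically. Slowing down is the standard cure for beads, but here it lets the tip dry and clog. With the collector grounded inside a fume hood, step through 10, 30, 60, 100, and 150 mL/h. Persist through the erratic middle range. At the last two settings, the cone should retreat into the bore while the jet becomes continuous, leaving more uniform, porous microfibers without beads or wet splashes. The window may shift on your equipment, so image repeat samples and adopt the quickest feed giving clean, separate fibers.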